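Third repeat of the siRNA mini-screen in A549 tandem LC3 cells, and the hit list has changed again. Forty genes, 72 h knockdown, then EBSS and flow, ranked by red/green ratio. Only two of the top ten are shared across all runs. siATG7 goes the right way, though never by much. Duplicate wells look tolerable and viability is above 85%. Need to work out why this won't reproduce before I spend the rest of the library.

My best bet is that the assay window is too small, so I'm mostly ranking noise. siATG7 should remove much of the starvation response, and duplicates only show agreement within a run. First I'll go back to the existing files, calculate Z' from siATG7 and non-targeting wells, and plot ratios by plate position and acquisition order.

Incomplete knockdown is the first suspect, since a little ATG7 goes a long way. I'll blot it at 72 and 96 h, try reverse transfection at 10 and 25 nM, and add siFIP200. Next is weak induction, so the same pilot gets fed cells, EBSS for 4 and 8 h after two washes, and overnight 250 nM Torin 1, with and without 100 nM bafilomycin. A large shift blocked by bafilomycin but not siRNA points to knockdown. A small shift throughout points to the stimulus or reporter, in which case I'll try gating on dimmer cells. Position or order trends would mean avoiding edge wells, randomising the layout and staggering starvation to match harvest.

The ratio could also be cancelling real flux, since lysosomes degrade mCherry as well as quenching GFP. That may not matter in A549, so I'll check whether EBSS lowers both colours and siATG7 or bafilomycin preserves them. If so, I'll score GFP loss (autolysosome formation) and mCherry loss (degradation) separately, correcting each for nonspecific changes against identically treated cells expressing mCherry-GFP without LC3.

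The library waits until controls separate on three different days, ideally with Z' near 0.5. Then I'll repeat the forty at matched density with six wells per control, score medians against each plate's controls using whichever readout gave the better Z', call hits by effect size rather than rank, and confirm with independent siRNAs. If knockdown stays limiting, I'll move to CRISPR knockout pools.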